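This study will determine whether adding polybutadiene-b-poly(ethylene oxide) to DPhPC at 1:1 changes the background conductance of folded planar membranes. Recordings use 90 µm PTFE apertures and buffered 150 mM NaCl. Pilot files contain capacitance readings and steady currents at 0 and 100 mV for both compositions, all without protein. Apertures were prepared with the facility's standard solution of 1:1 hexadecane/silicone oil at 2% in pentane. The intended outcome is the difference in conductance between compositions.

The primary comparison will use new membranes on apertures pretreated with hexadecane alone. The pilot cannot isolate the polymer's own effect, since silicone-containing pretreatment is reported to make hybrids leaky while leaving DPhPC well sealed.

Composition will be crossed with pretreatment to give four groups, each containing several independently prepared membranes. One pretreatment will be the facility mixture. The other will be 4% v/v hexadecane in pentane, used only with silicone-free films and chambers. Drying will last two minutes and membrane equilibration five to ten. Refolded membranes share their oil and will not count as independent.

After excluding oil plugs by capacitance, we will compute G = [I(100 mV) − I(0)]/100 mV. We will report every value and the fraction below a working threshold of 0.1 nS.

Elevated conductance restricted to hybrids on the facility mixture will be interpreted as oil incompatibility. Elevation with both oils will prompt examination of the blend itself. All four groups are needed because existing support is qualitative and concerns a single short copolymer.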